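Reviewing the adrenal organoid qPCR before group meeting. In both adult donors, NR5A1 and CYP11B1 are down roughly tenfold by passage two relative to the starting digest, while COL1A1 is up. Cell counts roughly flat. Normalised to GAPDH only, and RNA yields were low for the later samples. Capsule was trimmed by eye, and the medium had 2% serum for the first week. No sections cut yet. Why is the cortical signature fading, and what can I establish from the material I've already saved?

My best bet is that capsular or interstitial fibroblasts are replacing the cortical cells. Trimming by eye leaves stroma, serum favours it, and flat counts can hide one population growing as another dies.

Next likeliest is that surviving cortical cells are dedifferentiating without ACTH, although that explains the CYP11B1 fall better than the NR5A1 fall. Low input or shifting GAPDH could exaggerate the changes, but probably wouldn't produce this pattern in both donors.

Bulk qPCR can't separate replacement from dedifferentiation, so use whatever you have saved in this order:

- Check the raw Cts and melt curves today. If GAPDH is several cycles later or targets are beyond about 35, treat the fold changes as approximate.
- Rerun the cDNA with PPIA and TBP as references, adding STAR, CYP17A1, DCN and PDGFRA. A broad stromal rise supports replacement.
- Section any fixed or OCT-embedded organoids and co-stain for SF-1, CYP11B1 and PDGFRα, with donor tissue as a control. This is the most decisive test. Sparse, bright SF-1 nuclei among stromal cells indicate replacement, while widespread weak SF-1 with little CYP11B1 suggests dedifferentiation.
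- Measure cortisol in spent medium, against a medium blank, to date the loss of function.

If you only saved RNA, fix a few organoids now. Give spare live ones 10 µM forskolin for 48 hours alongside a vehicle control, since a strong CYP11B1 rebound shows that responsive cortical cells remain.

For the next donor, remove the capsule under a dissecting microscope, accepting some loss of subcapsular progenitors, and pre-plate the digest for 30 to 60 minutes. Compare serum-free medium with 2% serum, each with and without 1 nM ACTH. If you use Matrigel domes, switch to matrix-free suspension on low-adhesion plates, as embedded adult cortical cells tend to grow adherently and be lost at passaging. If the signature still fades, use unpassaged aggregates within two weeks.

At group meeting, I'd say that cortical markers fall and a stromal marker rises in two donors, with stromal replacement suspected and histology still to come.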